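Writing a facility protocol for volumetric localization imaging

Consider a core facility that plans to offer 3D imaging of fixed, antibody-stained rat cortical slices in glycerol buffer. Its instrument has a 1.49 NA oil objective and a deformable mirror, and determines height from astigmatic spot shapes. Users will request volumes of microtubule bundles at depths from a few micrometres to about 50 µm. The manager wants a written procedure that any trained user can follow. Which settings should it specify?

A protocol that prescribed one astigmatism value would deliver good shallow volumes and deep ones whose planes could not be stitched. Tens of micrometres into these slices, a fixed value loses axial encoding, notwithstanding adaptive correction and the near match between sample and oil. Fresh calibration cannot steepen the weakened response.

The protocol should instead contain a table of amplitudes that increase with depth. To prepare it, record the curve of x width minus y width against z near the coverslip. Then simulate the point spread function at each depth offered, using the facility's optics and buffer, and enter the amplitude that holds this curve constant. Users correct aberrations first, add the listed amplitude for each plane, and merge the planes afterwards.

The procedure works to 50 µm in such slices. Further in, background fluorescence hinders both correction and detection, and stronger astigmatism does not remove it. The facility should therefore offer the planned range and require both correction and the table for every deep volume.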